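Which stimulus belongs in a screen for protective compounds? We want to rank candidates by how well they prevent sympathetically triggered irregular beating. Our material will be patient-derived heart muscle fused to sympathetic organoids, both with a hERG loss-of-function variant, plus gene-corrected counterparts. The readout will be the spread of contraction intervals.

Compare two stimuli before screening, because isoprenaline may leave you nothing to prevent. With two hERG variants in one genetic background, it misses irregularity that nicotine under atropine provokes in innervated muscle. Your patient's line needs its own check.

Try 1 µM isoprenaline and, separately, 30 µM nicotine under 100 nM atropine on innervated patient and corrected tissues, comparing interval spread with baseline. To detect direct drug effects, see whether the nicotine challenge pushes neuron-free patient muscle beyond its resting variability. If only innervated patient tissue given nicotine turns irregular, screen with that combination.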